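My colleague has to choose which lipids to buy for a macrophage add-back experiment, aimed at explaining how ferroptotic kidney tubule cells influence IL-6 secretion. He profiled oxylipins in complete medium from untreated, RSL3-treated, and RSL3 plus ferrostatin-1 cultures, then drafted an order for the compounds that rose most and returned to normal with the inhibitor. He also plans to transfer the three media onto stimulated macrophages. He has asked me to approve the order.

Most people would rank candidates this way, but it can select the wrong compounds. A lipid may rank highly because dead cells no longer clear it from the medium. A prostaglandin may seem rescued because ferrostatin-1 lowers its production even in healthy cells.

I would hold the order until he repeats the profiling with two extra arms, ferrostatin-1 alone and cell-free medium, keeping serum and timing equal and recording cell counts and death.

He should first retain lipids that are higher after RSL3 than in both untreated cultures and cell-free medium. For each, he should then calculate the RSL3 fold change twice: against untreated cells without inhibitor, and against inhibitor alone with it. A two-way ANOVA interaction on log concentrations tests the difference, provided the inhibitor-only values are quantifiable. The best purchases are lipids whose fold change clearly shrinks to about one, judged with confidence intervals. An unchanged fold change leaves the link to ferroptosis unsettled.

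The macrophages must also receive inhibitor-only conditioned medium, which can itself enhance stimulated IL-6 secretion.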